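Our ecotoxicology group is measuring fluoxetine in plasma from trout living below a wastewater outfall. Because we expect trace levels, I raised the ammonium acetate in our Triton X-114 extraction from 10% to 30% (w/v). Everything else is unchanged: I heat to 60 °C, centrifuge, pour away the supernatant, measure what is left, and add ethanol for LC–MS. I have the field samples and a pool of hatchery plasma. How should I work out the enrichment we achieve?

You tripled the salt but kept a pouring step that assumes the surfactant is at the bottom. At 30%, it can instead sit midway up, with a second aqueous layer below it, probably in part because salt makes the water denser. Pouring leaves that layer in your sample.

This arrangement may differ in trout plasma, so begin with the hatchery pool and count the layers after spinning. If you find three, decant the uppermost, reach through the viscous band with a microsyringe, and slowly empty the aqueous layer from the very bottom. Spin once more to confirm it is gone. Now measure the surfactant, before any ethanol goes in.

Divide plasma volume by surfactant volume for the theoretical enrichment, state that basis, and allow for the later dilution. Leaving behind a lower layer equal in volume to the surfactant would cut this figure in half.

Extra salt does not always improve recovery, either. Compare spikes added before and after extraction at both concentrations, and return to 10% if it recovers enough.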